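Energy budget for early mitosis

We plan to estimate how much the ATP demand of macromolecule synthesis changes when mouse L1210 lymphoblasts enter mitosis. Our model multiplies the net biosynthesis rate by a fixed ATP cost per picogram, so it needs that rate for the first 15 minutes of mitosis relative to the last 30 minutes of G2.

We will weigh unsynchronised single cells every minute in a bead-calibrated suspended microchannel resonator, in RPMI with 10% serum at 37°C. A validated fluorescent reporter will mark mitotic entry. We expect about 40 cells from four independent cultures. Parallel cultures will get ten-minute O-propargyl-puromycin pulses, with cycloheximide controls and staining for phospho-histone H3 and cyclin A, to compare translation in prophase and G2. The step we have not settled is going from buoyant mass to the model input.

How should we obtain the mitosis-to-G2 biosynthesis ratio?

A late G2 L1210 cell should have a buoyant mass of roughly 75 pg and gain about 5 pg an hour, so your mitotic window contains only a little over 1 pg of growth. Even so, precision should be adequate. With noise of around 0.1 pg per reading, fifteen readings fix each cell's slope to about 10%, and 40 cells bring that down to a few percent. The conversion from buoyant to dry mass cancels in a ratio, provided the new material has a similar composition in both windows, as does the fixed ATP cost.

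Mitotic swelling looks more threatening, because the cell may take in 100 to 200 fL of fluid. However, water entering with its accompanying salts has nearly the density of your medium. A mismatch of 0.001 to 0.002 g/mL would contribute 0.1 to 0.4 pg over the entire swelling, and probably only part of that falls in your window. But how does that compare with the change you are trying to measure? Against about 1 pg of growth, even 0.2 pg could look like a rise in biosynthesis of 15 to 20%. It would recur in every cell, so averaging cannot remove it, and dry mass would still count the salts. Agreement with puromycin would not clear it either, because translation could rise while solutes independently steepen the slope.

I would therefore weigh cells with swelling suppressed, alongside vehicle controls. Swelling relies on sodium and proton exchange, so the inhibitor EIPA is a suitable choice, added before mitosis and kept present. Divide each window's slope by its mean mass, take each cell's ratio of mitosis to G2, and use the inhibited mean as your input. Its gap from the vehicle mean estimates the contribution associated with swelling.

Check by volume or density that your dose stops swelling while preserving G2 growth. Also run the puromycin pulses with and without inhibitor, because the ratio is a fair proxy only if translation is unchanged.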